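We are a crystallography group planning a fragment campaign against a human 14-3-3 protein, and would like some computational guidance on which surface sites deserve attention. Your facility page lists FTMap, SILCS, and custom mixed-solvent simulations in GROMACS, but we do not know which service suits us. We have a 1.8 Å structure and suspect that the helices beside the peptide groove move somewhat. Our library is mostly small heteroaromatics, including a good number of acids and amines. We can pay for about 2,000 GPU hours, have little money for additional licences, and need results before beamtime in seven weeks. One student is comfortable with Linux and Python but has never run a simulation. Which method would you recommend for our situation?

I'd choose the custom mixed-solvent simulations in GROMACS, with FTMap as a quick first pass. GROMACS needs no paid licence, lets the helices move, and can include charged probes to match your acids and amines. Ask the facility to set up the runs and have your student analyse them, since learning everything from scratch would put your deadline at risk.

FTMap is free for academic use and usually returns results within a day, but it holds the protein rigid and represents charged fragments poorly. SILCS covers your chemistry with a more standardised workflow, and would be my choice if the facility's licence covers you at little cost.

Simulate the biological dimer, with short missing loops rebuilt and crystallisation additives removed. Use three mixtures, at about 0.25 M per probe: pyridine with isopropanol, pyrimidine with imidazole, and acetate with methylammonium. Run ten independent 100 ns replicas of each, discarding the first 20 ns. At 100 to 200 ns per GPU per day, that costs roughly 360 to 720 GPU hours. This leaves enough to repeat with a partner peptide bound, which you should do if you want stabilisers, because the peptide forms part of their pocket.

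Allow week one for FTMap and preparation, week two for a pilot checking speed and probe aggregation, weeks three and four for production, and week five for analysis. Reserve two to four GPUs now. If the pilot stalls, FTMap on several deposited structures with different groove widths is a useful fallback.

As a positive control, acetate should find the conserved phosphate-binding pocket in the empty groove. Then prioritise sites that attract several probe types and recur in both protomers and across replicas, treating the ranking as qualitative, especially for charged probes.

Finally, check those sites against your crystal packing and test DMSO tolerance early. A good pocket blocked by a lattice contact may need another crystal form, and you will want time to grow it.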